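Does gentle treatment leave a cell unchanged?

Sequencing laboratories often break tissue apart in the cold, hoping to preserve its pattern of gene activity. The cells nevertheless make fresh stress transcripts, including some peculiar to cold, and these can be miscounted as part of the animal's normal expression.

Microbiologists may likewise avoid the vortexer when washing yeast that display the adhesin Als5p. One spin with careful resuspension still increases binding, probably because force exposes segments that draw the proteins together. Even mild procedures are signals to a living cell.

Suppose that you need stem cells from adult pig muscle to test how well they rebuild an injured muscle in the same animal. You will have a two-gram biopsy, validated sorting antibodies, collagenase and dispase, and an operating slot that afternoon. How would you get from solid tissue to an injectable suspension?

Any route involves dislodging live cells shortly before judging them, so expect them to carry a response into the test.

| Material | Trigger | Misleading result |
|---|---|---|
| Tissue for sequencing | Cold dissociation | Stress expression reads high |
| Yeast | Spin and resuspension | Adhesion reads high |
| Pig muscle | Enzyme digestion | Repair capacity may read low |

Yeast can be assayed unwashed, but you can't skip dissociation, so you must restrain the response. In mouse muscle stem cells, digestion activates p38 and JNK and thereby cuts survival and engraftment, even without culture.

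Pilot the mouse method. Digest for two 20-minute periods at 37 °C, chilling the cells released by the first. Keep 10 µM SB202190 and 2.5 µM SP600125 present through sorting, with tenfold less in harvest and wash buffers. Because pigs may differ, include a solvent-only portion. If the method transfers, treated cells should show better viability and less phospho-HSP27 and phospho-c-JUN, the markers of the two pathways.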